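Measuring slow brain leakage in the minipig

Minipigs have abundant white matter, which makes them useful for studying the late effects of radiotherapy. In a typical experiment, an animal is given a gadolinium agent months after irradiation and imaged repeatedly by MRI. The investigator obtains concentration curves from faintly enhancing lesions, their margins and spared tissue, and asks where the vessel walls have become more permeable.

These curves arise as contrast fills vessels and seeps through their walls. The Patlak slope therefore reflects permeability times surface, while the intercept estimates plasma volume (vp). Report vp, and compare regional slopes in repeated-measures models both including and excluding it. Check its direction in lesions and margins, since laboratories disagree.

Volume, however, is not surface. Doubling a vessel's radius doubles its wall area but quadruples its contents. In lesions with fewer, wider vessels, a difference lost through adjustment may thus still reflect increased permeability.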